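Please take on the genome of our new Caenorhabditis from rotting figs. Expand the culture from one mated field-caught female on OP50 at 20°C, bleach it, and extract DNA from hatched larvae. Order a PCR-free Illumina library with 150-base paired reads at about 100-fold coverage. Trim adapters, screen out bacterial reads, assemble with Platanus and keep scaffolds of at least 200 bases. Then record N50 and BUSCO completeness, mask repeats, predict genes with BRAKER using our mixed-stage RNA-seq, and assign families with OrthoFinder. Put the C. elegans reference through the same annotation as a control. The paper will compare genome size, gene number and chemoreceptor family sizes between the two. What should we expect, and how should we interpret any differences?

A mated female founder means this is probably an outcrossing species, so a genome larger than that of selfing C. elegans would be plausible. To see a real difference, though, I need each locus to appear once in the assembly. This culture starts with four haplotypes, or more if she mated repeatedly, and wild outcrossing Caenorhabditis can be extremely diverse. Simply expanding it will preserve much of that variation.

Platanus merges moderately different alleles, but very divergent ones may come out as separate scaffolds, which a 200-base cutoff will retain. BRAKER would annotate each, and OrthoFinder would count them as paralogs. Genome size, gene number and chemoreceptor families could all rise together, convincingly mimicking biology. I think some inflation is likely, though I can't say how much. BUSCO completeness could still look excellent, and even its duplication score may understate the problem because conserved genes merge most easily. The inbred C. elegans reference controls only for annotation.

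Bacterial sequence worries me less, given bleaching and read screening. PCR-free coverage at 100-fold is ample for an inbred genome. Weak chemoreceptor expression may cost some gene models, but that would tend to lower counts, and reannotating C. elegans gives me a rough measure of the loss.

I will inbreed before extracting DNA, taking several parallel lines through ten or more generations of single-pair sibling mating, since some will probably die out. That costs a couple of months, after which the healthiest line goes through the planned pipeline. Because heterozygous regions can persist, I will also map the reads back and collapse matching scaffolds whose reduced depths sum to single-copy coverage before counting anything. Differences that remain at full depth can go in the paper as species differences, while any excess that disappears was most likely alleles.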